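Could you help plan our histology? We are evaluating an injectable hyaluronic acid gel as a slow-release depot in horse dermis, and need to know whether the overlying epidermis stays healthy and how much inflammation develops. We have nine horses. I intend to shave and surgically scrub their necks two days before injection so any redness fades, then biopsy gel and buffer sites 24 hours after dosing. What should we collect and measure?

Change the preparation first, because it could decide your epidermal result. Your biopsies would fall three days after shaving and scrubbing, when horse skin can still be ulcerated under the microscope although the redness has gone. Buffer sites would share that injury, potentially hiding damage from the gel.

1. Clip gently before injecting. If you need shaved skin for sectioning, shave immediately before taking the punch, so there is little time for a reaction.

2. Run a few pilot biopsies on your intended timetable, including whatever antisepsis you must retain. The evidence is sparse, this remedy has not been tested, and the scrub's contribution has not been separated from the razor's. Use the pilot to estimate how often ulcers occur and how long they last.

3. Handle gel and buffer sites alike, down to the local anaesthetic. Collect untouched skin and prepared skin without an injection as well. Give some horses buffer alone, in case a systemic response lifts control counts in gel recipients.

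4. Brief your pathologist. Preparation injury appears as focal ulcers with mixed, mainly lymphocytic perivascular dermatitis. Macrophages gather near vessels and under ulcers, while neutrophils vary and may spread through the deep dermis.

5. Code the slides and obtain individual grades for epidermis, papillary dermis and reticular dermis.

6. Supplement H&E with calprotectin staining. In each dermal layer, count positive myeloid cells in five random fields and take the mean. Leave out epidermis and hair sheaths, since they stain too. Compare gel with buffer in the same horse. The reticular dermis may separate them best, though that needs confirming for a gel.

7. Interpret ulcers against the controls. Similar amounts at uninjected, buffer and gel sites indicate preparation injury, whereas an excess over the gel implicates your material. A tie with ulcerated controls cannot show that the gel spares the epidermis.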